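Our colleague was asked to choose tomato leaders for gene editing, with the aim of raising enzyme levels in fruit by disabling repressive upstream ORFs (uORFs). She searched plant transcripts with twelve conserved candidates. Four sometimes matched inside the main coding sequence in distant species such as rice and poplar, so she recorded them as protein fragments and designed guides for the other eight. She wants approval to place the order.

Before ordering, calculate each candidate's fused fraction: homologous transcripts with the match inside the main ORF, divided by all fused and separate ones, with ten as the minimum total. Set aside values of 0.3 or more, after confirming that known plant regulators pass in your database release.

Alternative splicing can leave a real repressor fused in around a quarter of transcripts, including those of distant species, so she may have discarded useful targets. Candidates just under the cutoff are unresolved. Test them in a reporter before deciding which leaders to edit.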